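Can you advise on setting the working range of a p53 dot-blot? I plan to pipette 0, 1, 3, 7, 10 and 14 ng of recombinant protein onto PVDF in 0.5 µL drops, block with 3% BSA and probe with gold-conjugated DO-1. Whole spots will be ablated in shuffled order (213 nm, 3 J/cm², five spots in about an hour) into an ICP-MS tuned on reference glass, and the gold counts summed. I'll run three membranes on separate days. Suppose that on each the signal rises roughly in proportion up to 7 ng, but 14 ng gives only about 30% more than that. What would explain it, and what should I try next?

Doubling the load should double the counts, so your top spot is about 35% below proportionality. Pipetting 0.5 µL might introduce roughly 5–10% scatter, and the instrument can drift over an hour. However, every drop has the same volume and the ablation order is shuffled, so neither would selectively depress the highest load on three separate days.

A reproducible bend points to saturation. Over a spot of roughly 1–2 mm², 14 ng is only about 1 µg/cm², well below PVDF's nominal capacity. More likely, the bulky gold conjugates are crowding on the spot, or their supply is limiting.

Use 1–7 ng as your working range, provided 1 ng is well clear of the blank, and dilute stronger samples into it. Next, add standards at 5, 6, 8 and 9 ng to locate the bend. If you need more range, compare a higher conjugate concentration with spreading the same protein over a larger spot. Improvement with more conjugate indicates limited probe, while improvement only with spreading indicates crowding.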